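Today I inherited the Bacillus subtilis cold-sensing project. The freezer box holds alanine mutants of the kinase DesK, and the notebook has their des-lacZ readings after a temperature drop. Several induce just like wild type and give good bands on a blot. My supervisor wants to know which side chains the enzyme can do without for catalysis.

I can't clear any of them yet. A fraction of DesK's normal activity might induce des fully, so more cultures or blots won't settle this. I need autophosphorylation rates, starting with the normal inducers. I'll purify them beside wild type and an acceptor histidine-to-alanine control, then run [γ-32P]ATP time courses at least three times. Within the linear range, I'll divide each slope of background-corrected label per protein by wild type's. A clearly slower variant marks an important residue, however well it induces. Until then, their catalytic contributions remain undetermined.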